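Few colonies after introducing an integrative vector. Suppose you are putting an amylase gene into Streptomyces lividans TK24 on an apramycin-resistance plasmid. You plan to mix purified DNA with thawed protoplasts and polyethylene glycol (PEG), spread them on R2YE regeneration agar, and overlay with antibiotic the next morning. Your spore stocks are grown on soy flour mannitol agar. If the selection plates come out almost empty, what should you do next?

A quick diagnosis blaming the soy flour agar would confuse two ways of delivering DNA. That agar is a known obstacle when Streptomyces sp. MC1 is mated with E. coli carrying pSC001: clones arise on casein starch agar and fail to arise on soy flour mannitol. This justifies comparing agars and donors when mating a new isolate. Your protoplasts take up purified DNA, so there is no mating agar or donor to compare. Follow normal transformation troubleshooting.

1. Check the plasmid's concentration and run a restriction digest. Replace degraded or incorrect DNA.

2. Plate diluted protoplasts on R2YE without antibiotic. Poor regeneration points to damaged cells or unsuitable plates.

3. If regeneration is poor, prepare fresh protoplasts. Grow mycelium in sucrose-containing broth with 0.5% glycine, wash it in 10.3% sucrose, and digest it at 30 °C with 1 mg/mL lysozyme in P buffer, the standard osmotically protective buffer. Filter through cotton wool and pellet gently.

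4. Use detergent-free vessels and keep the protoplasts in P buffer, since detergent and plain water both burst them.

5. Mix about 50 µL of protoplasts with up to 5 µL of DNA. Promptly add 200 µL of 25% PEG 1000 in P buffer. Include the usual known-plasmid and no-DNA controls.

6. Spread gently on partly dried R2YE, which supplies the osmotic support needed to rebuild the cell wall.

7. Allow 14–20 hours at 30 °C before overlaying with apramycin, then incubate for several more days.

8. Restreak resistant colonies and confirm integration by PCR.

Replace whichever material the controls implicate, and repeat the transformation on R2YE.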